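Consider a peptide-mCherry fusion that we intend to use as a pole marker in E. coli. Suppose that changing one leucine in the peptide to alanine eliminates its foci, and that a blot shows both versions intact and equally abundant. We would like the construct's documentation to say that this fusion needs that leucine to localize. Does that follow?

Foci reflect the peptide, the tag and the amount of intact fusion. The tag's share matters when one claims that a peptide suffices alone: in liquid-grown E. coli, TlsN localizes with mCherry but hardly with monomeric superfolder GFP. Here, however, the claim concerns what the fusion requires. Tag and abundance are equal on both sides, leaving the substitution as the only difference. The loss therefore traces to that substitution, whatever mCherry contributes. Compare the fractions of cells with foci as usual, and record that the fusion needs the leucine.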